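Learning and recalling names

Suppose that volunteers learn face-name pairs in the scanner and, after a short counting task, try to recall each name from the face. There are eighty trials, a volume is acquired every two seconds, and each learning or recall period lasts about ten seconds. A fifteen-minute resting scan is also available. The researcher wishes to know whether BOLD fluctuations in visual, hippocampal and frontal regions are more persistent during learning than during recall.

Join the segments belonging to each phase, and compare their exponents region by region with each other and with similarly segmented rest. The intact task run is a tempting baseline, but a series spliced from short, phase-locked pieces generally has a higher exponent than the run it came from. Expect segmentation to remove most of the overall separation between task and rest. Neither the rise nor the resemblance to rest is in itself a finding about memory.

Begin by taking five volumes from every learning onset and placing them end to end in their original order. This yields 400 points per region. Treat recall identically. For the reference, cut rest into five-volume pieces, shuffle them and join eighty.

Next, apply detrended fluctuation analysis. Convert each series x into a profile, Y(k) = Σ[x(i) − mean(x)], summing from i = 1 to k. Fit a quadratic to Y in each window of s points, and let F(s) be the root-mean-square residual. Average F(s) over sessions, separately for each region and condition. Estimate H from log F(s) = H log s + c, using a band of small scales in which every condition follows a line.

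Now map the differences among learning, recall and the reference. Conditions with almost identical global means can differ markedly in individual regions.

Verify that permuting time points gives about 0.5, bearing in mind that permuting whole pieces can leave H high. The spectral exponent should approximate 2H − 1, although nonstationarity may upset this agreement.

Why splicing raises H remains uncertain, and the rise need not occur with long blocks, other timings or strongly engaged regions. Measure it in each dataset. Two reasonable, though unproven, controls are fitting intact runs over the same band and sampling rest on the task's schedule. The exponent compares short-scale structure, possibly including some counting activity, and cannot establish long-range memory within ten seconds.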